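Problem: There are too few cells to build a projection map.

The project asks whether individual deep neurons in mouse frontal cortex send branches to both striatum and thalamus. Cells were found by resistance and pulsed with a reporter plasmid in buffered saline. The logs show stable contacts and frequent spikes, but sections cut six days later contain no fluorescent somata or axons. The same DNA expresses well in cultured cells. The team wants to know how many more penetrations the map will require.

Change the filling solution before adding penetrations. Saline can fail to label neurons while leaving detection intact, so these empty sections say nothing about projections. Redilute the plasmid in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Approach only until resistance gains 8–10%, and require spontaneous or current-evoked spikes before electroporating. Expect roughly one labelled cell per six penetrations. Support for this remedy is limited, so verify it in two or three brains before resuming the map.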